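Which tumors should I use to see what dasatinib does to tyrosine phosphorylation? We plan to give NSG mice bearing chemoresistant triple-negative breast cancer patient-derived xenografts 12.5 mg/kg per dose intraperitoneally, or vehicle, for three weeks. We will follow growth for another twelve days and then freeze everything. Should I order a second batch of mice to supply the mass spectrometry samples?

Best answer: Most people would dose a second batch because dasatinib has a short half-life, but that overlooks informative tissue. In these models, on your regimen, Src family kinases, their substrates, DDR1 and ephrin receptors are still less phosphorylated than in controls one to three weeks after treatment stops. That includes tumors that regrow on the drug, so the decrease does not demonstrate growth control. Hold the order, flash-freeze your day-twelve tumors, and profile phosphotyrosine in three to five per model against that model's vehicle tumors.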